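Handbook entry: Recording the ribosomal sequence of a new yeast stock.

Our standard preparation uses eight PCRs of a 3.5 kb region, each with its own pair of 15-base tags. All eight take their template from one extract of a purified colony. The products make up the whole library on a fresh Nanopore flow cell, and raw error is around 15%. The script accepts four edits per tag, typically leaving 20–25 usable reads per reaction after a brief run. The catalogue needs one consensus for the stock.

A hasty report would declare eight underfilled samples and request another run with tighter sorting. That caution belongs to pools of different specimens, where generous matching of noisy tags mixes templates and damages each consensus. These eight reactions copy the same extract. A read given the wrong tag still belongs to the right yeast, so proceed as usual.

1. Keep the four-edit setting. Tightening it would discard useful reads to prevent swaps that cannot affect this result.
2. Filter by quality and length, and trim the tags and primers. Poor reads and artificial ends do not belong in the finished sequence.
3. Merge the eight sets, counting each read once. Depth is judged per stock, and 160–200 reads exceeds both the minimum of 30 and the target of 100.
4. Cluster the reads or search them against our reference library. Universal primers can amplify a contaminant at any tag setting.
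5. Build and polish one consensus. Inspect indels before cataloguing it, because remaining errors often lie near them.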